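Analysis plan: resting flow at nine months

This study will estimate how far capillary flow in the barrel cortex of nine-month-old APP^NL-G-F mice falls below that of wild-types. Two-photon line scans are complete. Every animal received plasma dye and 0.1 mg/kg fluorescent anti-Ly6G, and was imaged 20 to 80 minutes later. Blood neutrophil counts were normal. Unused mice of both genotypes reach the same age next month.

The existing scans probably show a partly rescued deficit. Without depleting neutrophils, this dose can raise flow in the model, probably by weakening their adhesion. Wild-types have few stalls to relieve, so identical injections do not cancel the effect. Evidence at this dose is thin and findings differ between labs, so we will measure the response ourselves.

1. In the unused mice, we will record flow and count stationary plasma shadows before giving antibody.
2. We will randomise each genotype to our labelling dose or isotype, follow the same vessels for 80 minutes, and test the genotype-by-treatment interaction.
3. We will calculate drift-adjusted fractional rises over minutes 20 to 80, calling them a for the model and w for wild-types.
4. From the existing fractional deficit d, we will estimate the untreated deficit as 1 − (1 − d)(1 + w)/(1 + a), bootstrapping mice from both cohorts for its interval.
5. We will check this against the new animals' baseline deficit.

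If calibration proves impossible, we will report d as the deficit after anti-Ly6G and a probable underestimate, without borrowing a correction.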